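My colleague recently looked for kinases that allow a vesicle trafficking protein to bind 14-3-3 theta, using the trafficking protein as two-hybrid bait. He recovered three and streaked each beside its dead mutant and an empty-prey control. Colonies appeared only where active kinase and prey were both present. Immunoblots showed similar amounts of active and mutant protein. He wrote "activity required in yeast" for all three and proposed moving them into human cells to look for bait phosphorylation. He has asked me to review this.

None of the dead mutants supports growth, although all are expressed. With a 14-3-3 prey, one watches for hits that keep growing without catalysis, since a kinase can hold the partners together and thereby obscure the effect of its own activity. Discarding such a hit could lose a true candidate. No hit behaves that way here, and the blots exclude missing protein as the reason. His reading is correct, and he should proceed with ordinary validation.

1. He should confirm the pattern in fresh transformants, if he has not already, keeping the same controls.
2. He can check by co-immunoprecipitation whether either form of each kinase associates with 14-3-3, which will help set the order of later work.
3. In human cells, he should pair the bait with active kinase, dead kinase or empty vector at comparable expression. After immunoprecipitating the bait, he should take the ratio of phosphoprotein stain to total protein. A need for catalysis in yeast does not itself show that the bait is modified in human cells.
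4. Using matching lysates, he should measure the share of input bait retained by immobilized recombinant 14-3-3.
5. He should carry forward each kinase whose active form outperforms both controls on both readouts by more than replicates differ. Any negative should read "not detected", as the stain may overlook a single site.
6. He should then compare increasing doses of active and dead kinase in a trafficking assay, starting with any candidate that does not itself bind the prey.

The eventual report should describe the successful kinases as candidates. Assigning a site would take a bait mutant that cannot be phosphorylated there, claiming a direct reaction would take purified components, and claiming a normal cellular role would take interference with the endogenous enzyme. His present conclusion claims none of these, and I would approve it unchanged.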